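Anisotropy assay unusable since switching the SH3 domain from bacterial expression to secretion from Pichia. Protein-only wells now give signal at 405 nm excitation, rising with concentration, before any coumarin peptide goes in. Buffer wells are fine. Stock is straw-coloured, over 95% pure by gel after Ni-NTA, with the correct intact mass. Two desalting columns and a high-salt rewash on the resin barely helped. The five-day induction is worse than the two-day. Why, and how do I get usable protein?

Your protein is most likely carrying pigment from the Pichia culture. This accumulates during methanol induction, absorbs near 400 nm and escapes both gels and intact mass analysis. Free flavins should have left on desalting, but this pigment clings to protein, probably through both hydrophobic and polar contacts.

Try the zwitterionic detergent LDAO, which can release it (Triton X-100 won't substitute). Rebind a little protein to Ni-NTA in 20 mM Tris, 150 mM NaCl, pH 8.0. Wash with 20 column volumes of buffer containing 1% LDAO, then 30 without, and elute with 300 mM imidazole. Your domain may not tolerate it, and leftover detergent can distort anisotropy, so confirm the Kd against your bacterial material.

Otherwise, try these in order:

- Use hydrophobic interaction chromatography, or cation exchange below the pI. Pigment can follow protein through anion exchange.
- Run a little over Superdex 75, following 280 and 405 nm, and scale up if fluorescence separates from protein.
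- Try C4 or C18 reversed phase, or wash the protein on nickel with 6 M guanidine, to release bound pigment. SH3 domains usually refold well, but recheck the Kd.

Skip activated charcoal, which can take most of the protein and still leave colour.

Judge each by protein-only fluorescence at your highest assay concentration, aiming below about 5% of the peptide signal. Subtract matched blanks from the parallel and perpendicular intensities separately before calculating anisotropy.

For future batches, harvest at two days and induce in buffered minimal medium at 20 to 25°C. If cleanup drags on, a red label such as Alexa Fluor 647 should avoid most of the background, and returning to E. coli is the surest fix.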